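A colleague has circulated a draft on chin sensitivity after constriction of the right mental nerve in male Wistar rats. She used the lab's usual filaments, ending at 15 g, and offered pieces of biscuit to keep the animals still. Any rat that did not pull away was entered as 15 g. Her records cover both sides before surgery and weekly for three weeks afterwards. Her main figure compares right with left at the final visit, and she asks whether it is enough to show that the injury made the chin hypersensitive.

The figure cannot establish that. Using food was sensible, but rats that are eating have chin thresholds averaging roughly 16–32 g. An entry of 15 g may therefore mean only that the filaments ran out. A real drop from 30 to 18 g would be invisible, and reanalysis cannot recover it.

The left side is also an unsafe reference. Its threshold can climb to about twice baseline after constriction, opening a gap without any sensitisation on the right. The cause is unknown and the evidence comes from one laboratory, so she should look for this in her own animals.

For the repeat, she should add shams and give about 12 days of training, until the rats rear and feed from her fingers without snatching. She should use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, beginning at 8 g and moving down after a brisk withdrawal and up otherwise. After three in-range baselines, she can claim hypersensitivity if the right side falls relative to both its starting value and the shams.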